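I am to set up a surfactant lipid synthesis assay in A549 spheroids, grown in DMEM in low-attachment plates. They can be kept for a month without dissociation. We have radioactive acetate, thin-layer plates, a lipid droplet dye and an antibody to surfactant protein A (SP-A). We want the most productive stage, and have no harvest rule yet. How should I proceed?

Staining would be convenient, but it would substitute what cells contain for what they can do. Contents can look right while a more demanding activity fails. Cells given back the mitochondrial protein Mff can express it yet still lack their antiviral response, probably through excess phosphorylation. My brightest spheroids might equally be poor producers.

Unpassaged A549 monolayers certainly deceive in this way. Secretion per unit protein peaks around day 7, and by day 25 stored lipid and restored SP-A coexist with dying cells and barely any phosphatidylglycerol synthesis. I can only suspect this in spheroids. I'll harvest on days 4, 7, 10 and 25 after 48-hour labelling, measure incorporation into each phospholipid per unit protein, and choose on that and on viability in unlabelled wells.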